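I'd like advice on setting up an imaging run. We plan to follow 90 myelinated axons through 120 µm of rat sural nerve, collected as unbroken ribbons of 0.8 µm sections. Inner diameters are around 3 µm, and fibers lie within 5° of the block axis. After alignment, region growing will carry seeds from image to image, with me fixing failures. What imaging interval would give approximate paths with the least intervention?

Most people would first fear sections getting out of order, but unbroken ribbons preserve the sequence.

The harder issue is that a location found in one plane will be reused in another, with little room for error. Real objects meander and change outline, and planes never register perfectly, so the margin calculated for an ideal straight tube may not exist.

You could easily calculate that 5° over 2.4 µm shifts an axon only 0.2 µm, well within its 1.5 µm radius, and conclude that every third section is safe. Yet in axons below 4 µm, failures per step climb faster than the step count falls, probably because of those irregularities. Geometry won't give you the size of the penalty. As a rough guide from narrow evidence, doubling the interval adds a third to total corrections, and tripling it adds nearly half.

Image and trace all 150 sections. Choose pixels of about 0.3 µm or finer, and retain grayscale. If microscope time tempts you toward 1.6 µm, first trace the same representative axons over one short stretch at full, half and one-third sampling, and compare total stops. Otherwise, stay at 0.8 µm.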